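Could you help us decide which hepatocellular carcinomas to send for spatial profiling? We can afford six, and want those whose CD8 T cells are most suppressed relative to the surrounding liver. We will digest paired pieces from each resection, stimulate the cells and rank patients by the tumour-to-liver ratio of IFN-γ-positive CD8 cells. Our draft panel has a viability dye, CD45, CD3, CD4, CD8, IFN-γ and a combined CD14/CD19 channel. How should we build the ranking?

The usual approach is to discard the CD14/CD19 channel and take the ratio, but that can make a tumour look suppressed by removing its best responders. Some liver CD8 T cells carry CD14, apparently acquired from myeloid neighbours, and are especially good cytokine producers. They can be severalfold more common in tumour, so the loss will not cancel in your ratio and could change which six you choose.

1. Move CD14 to a channel of its own with little spillover spread. This is the change that matters most. Keep dumping CD19, but do not add HLA-DR, CD36, TLR2 or TLR4, which these T cells also carry.
2. Block Fc receptors, and use an Fc-silenced CD14 antibody if possible.
3. Gate lymphocytes by scatter, then strict singlets, live cells, and CD45-positive, CD19-negative, CD3-positive, CD8-positive, CD4-negative cells. Scatter and CD3 will remove the monocytes.
4. Display CD14 last, against a fluorescence-minus-one control. Record the positive fraction, f, in a fresh aliquot of each tissue, because culture with myeloid cells can raise it.
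5. Check for doublets by comparing size, CD45 and T-cell receptor staining with those of other CD8 cells. Add imaging cytometry if available. Matched blood should have very few positives.
6. Measure the IFN-γ-positive proportion in the CD14-positive subset, p, and the negative subset, q. The total is fp + (1 − f)q, and a dump would understate it by f(p − q). Show unstimulated values too, since subtraction hides constitutive production.
7. Divide the tumour total by the liver total and shortlist the six lowest ratios, keeping the subset results alongside.

Reports of how abundant these cells are conflict, and the effect could be small in your patients. Rank them again using q alone to see whether the shortlist changes, and log age, digestion method and any freezing.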